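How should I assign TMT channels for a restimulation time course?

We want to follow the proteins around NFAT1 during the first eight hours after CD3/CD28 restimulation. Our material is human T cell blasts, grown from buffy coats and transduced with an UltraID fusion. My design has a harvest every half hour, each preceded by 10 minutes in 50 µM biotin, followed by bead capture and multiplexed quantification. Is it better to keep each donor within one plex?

Keeping each donor together is sensible, but change the sampling first. Primary T cell blasts may give no measurable labeling with that short, low dose, leaving you with channels full of background.

Use 500 µM biotin for about 2 hours per window. Split each donor's cells into separate cultures, restimulate them together, and label from 0 to 2, 2 to 4, 4 to 6, or 6 to 8 hours. Harvest each as its window closes and wash well before lysis. Add the biotin from an aqueous stock to regular medium, since withholding the vitamin can itself provoke stress responses.

Reserve channels for GFP-UltraID and no-added-biotin samples at matching activation times. Quantify total lysates as well, because a protein can rise in the pulldown simply by becoming more abundant.

Each channel will describe its whole window. The shortest workable window is unknown and may depend on the bait, so check yours by streptavidin blot before buying reagents, with 500 µM for 16 hours as a reference. Confirm that added biotin leaves survival, CD69 and cytokines alone.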